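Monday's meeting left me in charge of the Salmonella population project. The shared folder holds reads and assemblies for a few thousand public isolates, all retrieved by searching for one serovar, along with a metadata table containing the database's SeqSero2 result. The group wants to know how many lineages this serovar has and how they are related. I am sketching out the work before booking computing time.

My first job is to rerun SeqSero2 on everything. The same program can answer differently here, and if the differences mostly point to one neighbouring serovar, trusting the table could have me describing that neighbour as a lineage of ours.

I'll add bettercallsal and SISTR, keep every call separate, and work out the fraction matching between each pair. Conflicts get sorted by serovar and antigen. Partial formulas get their own tally, and samples with multiple serovars plus quality warnings go aside as probable mixtures.

SISTR's core genome MLST name is a tempting referee, but an antigenically different relative can inherit our serovar's name from the nearest reference. I need a tree of whichever locus is disputed (fliC, fljB or rfb), including undisputed isolates and references for the alternatives, plus separate clusterings of allele profiles and gene content.

Where those back my local calls against the table, I'll drop the group. Genome distance alone means unresolved, since serovars can be polyphyletic. I'll count lineages with and without those groups and ask about antisera.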